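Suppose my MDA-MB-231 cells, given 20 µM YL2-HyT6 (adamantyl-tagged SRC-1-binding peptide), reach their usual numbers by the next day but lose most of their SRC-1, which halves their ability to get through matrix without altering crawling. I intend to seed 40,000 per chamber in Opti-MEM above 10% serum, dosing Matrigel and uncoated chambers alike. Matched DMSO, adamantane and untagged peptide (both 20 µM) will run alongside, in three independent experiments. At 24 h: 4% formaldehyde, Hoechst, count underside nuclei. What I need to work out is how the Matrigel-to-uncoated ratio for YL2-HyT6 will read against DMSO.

Let's write down what each chamber counts. The uncoated count reflects cell number and crawling, while the Matrigel count reflects both of those plus the ability to cross matrix. Dividing isolates that last term, provided the cells move towards serum and stay attached underneath. The method was built for adherent, invasive cells, and MDA-MB-231 fits that description well.

We might worry that the peptide kills cells and so imitates reduced invasion. To halve the count, it would need to remove or disable roughly half of them, yet we have normal numbers and normal crawling. General toxicity would also lower both counts and largely cancel in the ratio, so we can set it aside.

Next we consider timing, because SRC-1 takes hours to disappear and early invaders could escape the effect. If a fifth of control invasion happened before depletion, we would read 0.6 instead of 0.5. Erasing the effect would require most invasion to finish early, which is unlikely when cells must first settle, attach and work through Matrigel. The lag could soften the result a little.

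So we expect the YL2-HyT6 ratio to be about half the DMSO ratio, perhaps slightly above half. For illustration, if DMSO gives 400 Matrigel nuclei against 1,000 uncoated, or 0.40, YL2-HyT6 should give about 200 against 1,000, or 0.20. Adamantane and untagged peptide should stay near DMSO if the effect requires degradation. We would read that as reduced invasion with migration preserved.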